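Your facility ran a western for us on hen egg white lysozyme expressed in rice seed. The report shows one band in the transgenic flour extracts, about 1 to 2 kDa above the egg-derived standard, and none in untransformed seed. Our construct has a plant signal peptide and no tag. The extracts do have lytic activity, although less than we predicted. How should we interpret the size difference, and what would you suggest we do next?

The likeliest explanation is an uncleaved signal peptide, which would add about 2 kDa and could reduce activity. Extra residues from cloning or a migration shift caused by the flour extract are also possible. Glycosylation is unlikely, as the native protein lacks a standard N-linked site.

First, check your construct's junctions and stop codon. Then blot egg lysozyme alone and spiked into untransformed extract, beside your sample, all equally reduced. If the spike shifts too, clean up the extracts and rerun. Assay its activity as well, since flour components may inhibit lysis.

If the difference persists, purify the protein by cation exchange for intact mass and specific activity, with N-terminal sequencing if needed. Confirmed misprocessing would justify redesigning the cleavage junction or trying another signal peptide, such as rice glutelin's.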